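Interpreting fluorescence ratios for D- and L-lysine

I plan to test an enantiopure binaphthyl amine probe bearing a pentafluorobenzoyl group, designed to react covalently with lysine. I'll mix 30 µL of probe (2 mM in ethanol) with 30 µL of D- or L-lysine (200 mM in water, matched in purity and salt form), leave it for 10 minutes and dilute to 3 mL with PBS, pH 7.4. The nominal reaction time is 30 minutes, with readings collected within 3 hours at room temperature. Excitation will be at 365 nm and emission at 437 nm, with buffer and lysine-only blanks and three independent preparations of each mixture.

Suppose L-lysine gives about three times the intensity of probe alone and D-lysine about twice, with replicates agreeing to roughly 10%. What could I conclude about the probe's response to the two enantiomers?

You could conclude that both enantiomers enhance the probe's fluorescence and that the response is enantioselective, favouring L-lysine. After blank subtraction, the L/D intensity ratio is about 1.5, and the ratio of enhancements, (3 − 1)/(2 − 1), is about 2.

Values of roughly 3.0 ± 0.3 and 2.0 ± 0.2 are well separated, although the enhancement ratio is less precise than either reading. Both mixtures end up with 20 µM probe and 2 mM lysine, matched in purity and salt form, so chirality is the relevant difference. An enantiopure probe forms diastereomeric products with the two enantiomers, and these can differ in formation rate or brightness.

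The three-hour reading window might seem to let one sample react further. However, the 50-fold dilution slows a bimolecular reaction sharply, and at pH 7.4 lysine's amines are mostly protonated. Most of the reaction should therefore occur in the ten concentrated minutes that both samples share. You can report roughly twofold selectivity in fluorescence enhancement for L-lysine under these conditions.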